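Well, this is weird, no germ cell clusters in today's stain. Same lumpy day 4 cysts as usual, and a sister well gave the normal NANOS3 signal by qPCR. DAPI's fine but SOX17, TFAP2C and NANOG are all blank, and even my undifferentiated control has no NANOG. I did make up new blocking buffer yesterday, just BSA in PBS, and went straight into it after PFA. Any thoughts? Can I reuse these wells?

It sounds as though you skipped permeabilisation. Your old blocking buffer probably contained Triton, and BSA in PBS won't open up PFA-fixed cells. All three targets are nuclear, so the antibodies can't reach them, whereas DAPI gets in anyway. The blank undifferentiated control points to the stain, and the usual morphology and NANOS3 suggest your germ cells are there.

Yes, you can reuse the wells, provided they have stayed wet and aren't in hardened mountant.

1. Wash three times in PBS. Use room temperature solutions and pipette down the wall, since cysts in matrix lift easily.
2. Permeabilise with 0.5% Triton X-100 in PBS for 30 minutes at room temperature, or up to an hour for thick gels.
3. Block for an hour in 3% BSA with 0.1% Triton.
4. Add fresh primaries at your usual dilutions in that buffer and leave overnight at 4°C.
5. Wash three times for 15 minutes, then add secondaries and DAPI for two to three hours at room temperature in the dark.
6. Wash again and image with your usual settings, taking z-stacks through the lumps.

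If the samples are precious, run the undifferentiated control and one cyst well first, keeping the rest sealed in PBS at 4°C, where they will be fine for a week. Nuclear NANOG returning in the control confirms the diagnosis. If the control recovers but the cysts stain only at their edges, extend the primaries to 48 hours and the secondaries to overnight.

Should the control stay blank, check what the three stains share: whether the secondaries were added and match the primary hosts, and whether a previously good slide shows up on the same microscope settings. With a goat primary, as SOX17 often is, 5% donkey serum is a better block if your secondaries are donkey, because anti-goat antibodies can bind bovine IgG in BSA.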